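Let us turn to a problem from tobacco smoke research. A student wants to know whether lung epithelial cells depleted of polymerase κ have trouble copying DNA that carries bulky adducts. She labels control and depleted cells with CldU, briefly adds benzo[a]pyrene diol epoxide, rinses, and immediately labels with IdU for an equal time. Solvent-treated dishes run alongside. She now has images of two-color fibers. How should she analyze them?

Ask first whether the damage was present when the second label arrived. With an agent that cells must activate, such as illudin S, the effect develops over hours, and you would delay IdU by about three. But she used the diol epoxide, which is already the reactive metabolite and attacks DNA directly within minutes. Her timing is appropriate. She should divide IdU length by CldU length on each two-color fiber, as usual, and ask whether treatment lowers that ratio more in depleted cells than in controls.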